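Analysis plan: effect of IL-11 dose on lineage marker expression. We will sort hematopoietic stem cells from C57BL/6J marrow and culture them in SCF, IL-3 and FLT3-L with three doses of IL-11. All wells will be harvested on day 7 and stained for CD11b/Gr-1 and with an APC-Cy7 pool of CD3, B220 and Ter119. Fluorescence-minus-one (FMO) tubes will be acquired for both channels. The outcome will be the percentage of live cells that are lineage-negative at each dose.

Gates will be set from the FMO tubes. These can mislead in older IL-3 marrow cultures, where accumulated mast cells can bind antibodies nonspecifically and appear dimly lineage-positive. An FMO cannot reveal that binding, so such cultures call for matched isotypes in the otherwise complete panel. Our samples are one-week cultures of sorted stem cells, which have no mast cells yet and do not show this artifact. We will therefore place each boundary above the FMO distribution and compare the resulting lineage-negative percentages across doses.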